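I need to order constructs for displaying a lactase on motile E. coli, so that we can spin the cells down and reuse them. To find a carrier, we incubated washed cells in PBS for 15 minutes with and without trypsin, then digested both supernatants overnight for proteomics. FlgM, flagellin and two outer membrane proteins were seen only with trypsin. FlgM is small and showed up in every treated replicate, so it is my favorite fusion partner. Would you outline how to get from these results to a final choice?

Hold off on the FlgM construct. FlgM is a soluble exported regulator, so a fusion could end up in the liquid you discard. Your ranking assumes that a secreted protein would have appeared in both tubes. In fact, briefly incubated, washed cells may yield almost none without trypsin. The protease might stimulate export by damaging flagella, release cell-associated protein or make peptides that survive handling better. The cause is unknown, and reproducible detection does not demonstrate an anchor.

1. Reclassify the full list as surface-anchored, secreted or cytoplasmic, ignoring at first which tube each hit came from. This will affect your choice most. Record FlgM as showing protease-dependent recovery, and shortlist only proteins with a known attachment. The outer membrane proteins qualify, while flagellin forms filaments that can shear off.
2. Confirm that the preparations were matched. For any repeat, start with washed, mid-log cells and 2 µg/mL trypsin for 15 minutes at 37°C, alongside a no-trypsin control. Remove the cells and digest both supernatants with fresh trypsin for about 20 hours.
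3. Compare ribosomal proteins and elongation factor Tu across all samples. Distrust candidates that track these lysis markers. Independence from them argues against leakage, but would not make FlgM a carrier.
4. Choose fusion sites using known topology as well as peptide coverage. An exposed domain may give no peptides if its fold resists trypsin.
5. Test the shortlisted fusions without protease. Immunoblot washed pellets and supernatants, and confirm exposure by antibody staining of intact cells.

The FlgM pattern rests on limited Salmonella evidence, although similar export machinery makes it plausible in E. coli. If you want to investigate it, you could spike intact FlgM into a control before cell removal, try inactivated trypsin and follow release by immunoblot. Those checks are exploratory, and you can order the outer membrane constructs without them.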